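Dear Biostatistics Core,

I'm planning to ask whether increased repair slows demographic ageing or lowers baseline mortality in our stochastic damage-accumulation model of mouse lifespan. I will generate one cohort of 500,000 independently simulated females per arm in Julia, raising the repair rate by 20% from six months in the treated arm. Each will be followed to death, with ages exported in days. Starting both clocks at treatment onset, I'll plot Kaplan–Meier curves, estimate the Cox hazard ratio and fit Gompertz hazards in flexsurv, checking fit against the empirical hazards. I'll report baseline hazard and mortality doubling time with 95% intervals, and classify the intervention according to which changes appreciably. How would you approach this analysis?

Consider a simulated mouse on the day her repair rate rises. She carries the same damage, on average, as a control, and only afterwards does her trajectory diverge. If death depends on damage, the arms begin with essentially the same hazard. My first concern is therefore that a lower fitted baseline could be misread as instant protection. If damage turns over quickly, the treated hazard will soon settle onto a lower curve, and a level shift is a fair summary. If it turns over slowly, the curves will separate gradually and may bend. Your comparison with empirical hazards will distinguish these cases, and with 500,000 animals it should be informative across most of the lifespan.

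Next I wonder about the time origin. A change in Gompertz slope alters the apparent intercept difference depending on where zero sits, so counting from birth could attribute a benefit to ages before treatment. Starting both clocks at onset avoids that, and animals dying earlier enter neither risk set.

Late in life, the survivors will be those that happened to accumulate little damage, which can flatten the population hazard. That would matter for claims about individual ageing, but you are asking about demographic ageing, and serious curvature would appear in the same fit check. Similarly, a changed slope would violate proportional hazards, making the Cox ratio an average over follow-up. Your classification does not rest on that ratio.

Finally, daily resolution is fine against a doubling time of, roughly, a few months, and following everyone to death removes censoring. One cohort per arm suffices because the individuals are independent. The intervals will be very narrow and describe simulation noise at these parameter values, so judging by appreciable change is appropriate.

I would go ahead as planned. I am fairly confident the analysis answers your question for this model, and the remaining risk, that a Gompertz curve describes it poorly, is one you already check.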